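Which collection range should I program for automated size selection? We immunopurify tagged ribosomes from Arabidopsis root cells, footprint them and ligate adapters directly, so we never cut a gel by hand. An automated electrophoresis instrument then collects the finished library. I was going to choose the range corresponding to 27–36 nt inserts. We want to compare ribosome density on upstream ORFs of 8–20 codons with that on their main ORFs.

Program it for inserts of about 20–38 nt, adding your adapter length. An instrument discards whatever falls outside its window, just as a razor blade does. Your proposed setting would remove the roughly 21–25 nt footprints of ribosomes with vacant A-sites, which occur with or without cycloheximide.

Those footprints can be disproportionately common near the beginnings and ends of ORFs. Your uORFs have essentially no middle, so they would probably lose a greater share of reads than the main ORFs, although the difference could be small.

After sequencing, align reads at stop codons. The two classes should begin at the same position and end about 8–12 nt apart. Make sure the short class is periodic, then work out the ratio of per-codon densities twice, once with long reads and once with both classes. Report the second, and divide it by the first to measure the bias. Neither includes disomes, which need their own 50–75 nt collection.

Do run that comparison, because support comes chiefly from a single lab and the picture elsewhere is inconsistent.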